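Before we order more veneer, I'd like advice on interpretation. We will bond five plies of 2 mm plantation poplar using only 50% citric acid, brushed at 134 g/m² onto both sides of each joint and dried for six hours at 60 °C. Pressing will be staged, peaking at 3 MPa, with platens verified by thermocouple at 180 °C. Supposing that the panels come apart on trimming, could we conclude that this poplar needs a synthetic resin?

A cool press is the first thing a referee would suspect, and your thermocouple check answers that. However, you would be judging a new kind of binder through an application method inherited from older ones. A treatment that recruits the substrate as its adhesive need not respond to extra coating as a glue does. Whenever such a method is carried over unchecked, a failure may belong to the method and say little about the material.

In your case the inherited step is brushing both sides. With citric acid alone, that produces severe delamination even in poplar that can otherwise bond well. Your panels would therefore probably separate whether or not the stock is suitable, and you might buy a resin you don't need. You couldn't blame steam or acid damage either, because neither explanation has been tested. Even the observation is qualitative, and it mixes up coating two faces with using twice as much.

Give the wood a fair trial by pressing one treated face against one untreated face throughout. Apply 134 g/m² of solution to the upper faces of the bottom four plies only, mark them, and dry as planned. Use 1.5 MPa for 5 minutes, 3 MPa for 10, then 1.5 and 0.5 MPa for 2.5 minutes each. Test replicates against the 1 N/mm² dry shear minimum, and if any separate, look for an inverted sheet or overspray before doubting the poplar.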